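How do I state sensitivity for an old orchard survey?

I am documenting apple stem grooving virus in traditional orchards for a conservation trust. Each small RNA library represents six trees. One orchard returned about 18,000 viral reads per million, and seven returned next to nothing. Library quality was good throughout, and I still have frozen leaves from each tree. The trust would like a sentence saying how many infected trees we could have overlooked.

Best answer: Most people would divide 18,000 by six and declare that one infected tree would be obvious. However, trees differ in virus load and in how actively they process it into small RNAs, so that figure does not transfer between orchards. You could have overlooked all six trees in a pool.

Extract the frozen leaves separately and check a pool from every orchard by RT-PCR, with controls and sequence confirmation. Then count infections tree by tree in the pools that amplify. For now, tell the trust that sequencing did not detect the virus in seven orchards and the number infected is unknown.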